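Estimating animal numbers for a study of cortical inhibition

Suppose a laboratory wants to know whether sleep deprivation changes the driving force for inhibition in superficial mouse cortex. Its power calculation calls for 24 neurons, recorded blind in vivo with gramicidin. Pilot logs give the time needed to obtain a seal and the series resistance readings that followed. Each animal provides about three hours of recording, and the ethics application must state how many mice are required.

Most planners would budget the slice allowance of 30–60 minutes per seal. This wastes 20–50 minutes per failure and inflates animal numbers. When gramicidin is freshly mixed at 80 μg/mL in warm solution, useful access develops within about 10 minutes, and patches then exceeding 100 MΩ reportedly stay unusable.

Plan to abandon those patches at 10 minutes. Add search and recording time, estimate usable cells per session, and divide 24 by that yield. Because the cutoff reflects experience alone, check when successful pilot patches made with this preparation crossed 100 MΩ.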